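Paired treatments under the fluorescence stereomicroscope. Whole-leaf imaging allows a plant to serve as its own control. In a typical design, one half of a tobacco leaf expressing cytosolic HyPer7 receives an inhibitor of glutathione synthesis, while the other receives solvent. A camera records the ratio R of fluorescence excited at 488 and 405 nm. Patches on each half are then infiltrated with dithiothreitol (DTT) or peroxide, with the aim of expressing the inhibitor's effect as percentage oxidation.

Sharing a leaf does not guarantee that both halves respond alike to a reductant. Where redox balance is altered, DTT can drive HyPer7 towards oxidation. Scaling each half to its own DTT patch could therefore conceal the inhibitor's effect. This behaviour has been seen in salicylic-acid-depleted and peroxidase-overexpressing leaves, but whether this inhibitor causes it must be tested.

On each half, image mock and 10 mM DTT patches three minutes after infiltration. DTT qualifies only if its patch reads lower. Also compare patches expressing cytosolic ascorbate peroxidase with patches lacking it, keeping DTT away from both. Whichever single treatment consistently lowers R furthest defines Rmin. Define Rmax in patches without the enzyme, three minutes after 10 mM peroxide, and verify a plateau across 0.1–10 mM.

The operational index is 100 × (R − Rmin)/(Rmax − Rmin). When the treated half has no valid floor, scale both halves to untreated wild-type endpoints and say so. If their maxima disagree, divide by the wild-type mock ratio instead. A real inhibitor effect should also be visible before scaling.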